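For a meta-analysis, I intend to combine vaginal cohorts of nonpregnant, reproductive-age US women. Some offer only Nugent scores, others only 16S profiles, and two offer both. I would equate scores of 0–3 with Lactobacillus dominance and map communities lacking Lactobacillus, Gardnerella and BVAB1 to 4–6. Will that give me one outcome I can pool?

Both mappings fail for Enterococcus- and Staphylococcus-dominated communities, which often score 0–3. Either a minority of lactobacilli could be pulling the score down, or sequencing could be overrepresenting those genera. In your paired cohorts, separate the subtypes of that Lactobacillus-poor group and tabulate their Nugent categories, using one blindly scored slide per woman. Those frequencies are worth trying as predictions, subject to fresh blind readings in each receiving cohort. Where pairs are scarce or that check is impossible, leave those scores unknown. Meanwhile, pool smear scores and Lactobacillus dominance as two separate outcomes.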